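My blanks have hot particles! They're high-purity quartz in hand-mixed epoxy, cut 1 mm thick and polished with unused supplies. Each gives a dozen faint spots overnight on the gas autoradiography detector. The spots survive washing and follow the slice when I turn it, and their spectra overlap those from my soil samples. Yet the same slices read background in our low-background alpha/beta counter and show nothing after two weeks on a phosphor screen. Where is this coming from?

Most likely these are false counts from air pockets in the epoxy. In a 1 mm slice, voids probably build up charge in the detector's field, producing spots that move with the slice and overlap real spectra. Activity visible overnight should have shown on your phosphor screen.

First plot each spot's existing counts against time, keeping the early hours. Real particles are steady within counting noise, air pockets tend to rise for hours and then level off, and dust or electronic discharges fade. Sparse counts are inconclusive. Also overlay the spots on a microscope image, looking for bubbles, pits and gaps around grains. Then try these fixes in order:

1. Thin one slice to under 100 µm, ideally 30 µm, and repolish it. Pockets this shallow rarely give spots. If thinner slices consistently lose their spots, adopt that thickness.
2. Recast the same quartz in the same epoxy, vacuum degassed and preferably pressure cured. A quiet blank at 1 mm implicates voids and clears your ingredients.
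3. If spots sit on pits or edges, fill and repolish them, dry the slice thoroughly, and use conductive backing with good contact to the holder.

Prepare soils and blanks identically, since your soil slices probably contain false spots too. Avoid an energy cut, which would also discard real particles. For slices you cannot remake, check every spot's time profile and confirm doubtful ones on the phosphor screen. Expose them before any thinning, because grinding can remove real particles.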